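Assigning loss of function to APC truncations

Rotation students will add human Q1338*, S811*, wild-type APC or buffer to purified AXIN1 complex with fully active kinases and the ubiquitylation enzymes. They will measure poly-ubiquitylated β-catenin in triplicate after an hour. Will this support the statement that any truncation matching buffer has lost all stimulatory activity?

It will not, because partly active Q1338* can also match buffer under these conditions.

1. Titrate CHIR-99021 alongside vehicle, using wild type and buffer, since partial GSK3 inhibition suppresses the APC-free reaction more.
2. Choose the dose giving the best separation. At 150 nM AXIN1-kinase complex and 5 mM ATP, 5 µM yields roughly sixfold stimulation in 30 minutes.
3. Add that dose to all compared tubes so they share a baseline.
4. Divide poly-ubiquitylated by total β-catenin to correct for loading, and assign function from these reactions, expecting about threefold stimulation from Q1338* and none from S811*.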